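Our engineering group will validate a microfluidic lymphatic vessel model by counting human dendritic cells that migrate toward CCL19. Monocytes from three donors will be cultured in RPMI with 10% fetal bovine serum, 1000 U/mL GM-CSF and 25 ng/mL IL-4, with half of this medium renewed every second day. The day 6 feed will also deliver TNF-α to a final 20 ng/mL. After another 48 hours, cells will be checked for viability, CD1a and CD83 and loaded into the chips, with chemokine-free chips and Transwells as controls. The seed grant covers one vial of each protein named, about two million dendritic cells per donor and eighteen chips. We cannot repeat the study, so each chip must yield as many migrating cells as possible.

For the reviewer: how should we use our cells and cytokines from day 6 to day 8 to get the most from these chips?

The yield of each chip depends on the cells having CCR7 that responds to CCL19, and neither CD1a nor CD83 establishes this. Monocyte-derived dendritic cells matured with TNF-α alone can look mature yet migrate poorly, because a strong response generally also needs prostaglandin E2 during maturation. The Transwells would distinguish this from a device fault, but only once the cells were spent.

The proposal supplies no prostaglandin, so the cells would have to make their own, and the day 6 feed works against that. A half change leaves old IL-4 in the well and adds a fresh dose alongside the TNF-α. IL-4 suppresses the release of arachidonic acid and its conversion through COX-2, while inducing a lipoxygenase that diverts it into other products. The cytokine needed for the first six days therefore risks limiting migration when kept for the last two. Merely omitting it from the feed could leave up to half behind, which is probably still an active concentration.

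Withdrawing IL-4 could let the cells drift toward an adherent, macrophage-like state. I consider that a modest risk over 48 hours, since they will already have differentiated and will be receiving a maturation signal, and the planned CD1a and CD83 checks should reveal a substantial drift. Washing also loses cells, but two million per donor should comfortably supply six typical chips and their Transwells, provided the floating cells are recovered from the spent medium. Comparing maturation recipes on the chips would be more costly, leaving almost no replication once the chemokine-free controls are counted.

I am fairly confident that the present scheme would limit migration, but less sure that the cells' own prostaglandin would fully restore it. Prostaglandin E2 itself is an inexpensive lipid, and a borrowed aliquot would be enough.

I recommend collecting all the cells on day 6, washing them gently, and returning them to fresh medium with GM-CSF and 20 ng/mL TNF-α but no IL-4. As the one precaution, include about 1 µg/mL prostaglandin E2 for those 48 hours if it can be obtained, treating all three donors identically.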